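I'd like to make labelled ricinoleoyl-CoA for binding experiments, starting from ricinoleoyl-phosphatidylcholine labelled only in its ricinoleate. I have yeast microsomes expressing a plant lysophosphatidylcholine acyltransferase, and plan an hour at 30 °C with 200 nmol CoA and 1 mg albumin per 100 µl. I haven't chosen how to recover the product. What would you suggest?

Most people would worry about making a mixture of radioactive acyl-CoAs, but only your ricinoleate carries label.

My concern is that the product must linger in the mixture that made it. Components left together go on changing, so what you collect may be a later form. Even refrigerated peptide and messenger RNA particles can become less toxic with age, probably as free peptide joins them or sticks to the tube, although that is a different mechanism.

In your tube, yeast thioesterases will cut the new ester. Purifying the aqueous fraction would give you traces, and you would throw most of the released label away with the chloroform.

The severity is a particular fact about this ester. Without albumin it is hydrolysed about five times faster than oleoyl-CoA, and albumin protects only oleoyl-CoA. An unlabelled oleoyl-CoA trap won't save it either.

So collect the free acid. Extract with acetic acid and chloroform/methanol, and isolate ricinoleic acid from the chloroform phase by thin-layer chromatography. Convert it to the CoA ester separately, chemically or with an acyl-CoA synthetase, piloting that step first. In a small trial, measure transfer as free acid plus acyl-CoA, less an empty-vector control. Excess dithionitrobenzoic acid, a CoA scavenger, should block release if transfer rather than a phospholipase is responsible. Base your final yield only on intact ester.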